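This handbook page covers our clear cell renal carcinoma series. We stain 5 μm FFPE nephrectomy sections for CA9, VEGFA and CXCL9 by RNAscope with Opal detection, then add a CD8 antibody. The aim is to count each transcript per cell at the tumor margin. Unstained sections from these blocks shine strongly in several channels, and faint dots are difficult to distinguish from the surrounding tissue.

1. Schedule the photobleach after hybridization and AMP1–3, before any HRP reagent. Assembled amplification trees survive well enough for counting. Bleaching before hybridization weakens staining, probably through alkaline RNA damage, and bleaching last endangers the dyes.
2. Reach that point by the standard protocol, including the kit's peroxide block, which serves a separate purpose.
3. Rinse in PBS. Submerge the slides flat in a clear dish of fresh PBS containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide. Give them 30 minutes on a white lightbox to reduce autofluorescence.
4. Wash well with sterile deionized water, then wash buffer, so that residue cannot inhibit HRP.
5. Complete HRP, Opal and blocker for one channel at a time to keep signals separate. Add the CD8 stain, counterstain and mount.

Support for this timing is only qualitative, so first image adjacent bleached and unbleached PPIB and dapB controls identically. Require lower background, steady PPIB counts and essentially empty dapB. If dots are lost, shorten the bleach without moving it.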